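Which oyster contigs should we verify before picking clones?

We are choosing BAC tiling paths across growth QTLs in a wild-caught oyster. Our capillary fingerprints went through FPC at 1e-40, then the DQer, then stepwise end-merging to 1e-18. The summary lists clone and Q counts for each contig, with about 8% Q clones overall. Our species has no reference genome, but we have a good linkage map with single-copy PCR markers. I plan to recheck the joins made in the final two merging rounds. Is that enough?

No. Start with the contigs that still have a high proportion of Q clones.

It is easy to assume the DQer dealt with those, but all it does is retry contigs at tighter cutoffs. Unrelated regions that share many bands, perhaps through repeats, can join in the first build and stay joined, Q clones and all. Those joins never appear in your merge log. Rebuilding at 1e-60 won't clear a contig either, since most such chimeras may hold together.

Here is what I would do.

1. Divide each final contig's Q count by its clone count and sort downward. Begin above about 20%, or twice your average, which is 16%. Skip tiny contigs that qualify through a single Q clone.

2. Include any contig whose markers fall on different linkage groups, and move it to the front if it is also Q-rich. Save some PCRs for late merges and randomly chosen low-Q contigs.

3. Since you lack a reference, test mapped single-copy markers on several clones from each part of each candidate.

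4. Treat it as chimeric if two or more clones belong to one linkage group and two or more others to another. Watch for clusters far apart on the same group too.

5. Where a lone clone causes the conflict, drop it or fix its marker assignment and keep the contig. This is common, so raw marker conflicts exaggerate chimerism.

6. Try a tighter rebuild on confirmed cases. If they stay whole, cut them by hand according to the markers, and confirm that each piece belongs to one region before picking clones.

In a heterozygous animal, allelic clones may also form parallel contigs or apparent duplications. They map to the same locus and aren't chimeras.

Never split on Q fraction alone. Support for the threshold is thin, and labs have had mixed results. See whether your high-Q group really yields more chimeras than your random group, and change the threshold or search more broadly if it doesn't.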